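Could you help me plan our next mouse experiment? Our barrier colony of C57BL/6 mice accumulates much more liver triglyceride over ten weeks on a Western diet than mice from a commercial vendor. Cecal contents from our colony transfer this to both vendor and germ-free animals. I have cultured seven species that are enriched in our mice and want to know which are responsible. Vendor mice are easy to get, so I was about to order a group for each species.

Hold the order and use your own colony, after suppressing its trait with an antibiotic. Your transfers supplied every species together. A single isolate may need companions that neither vendor nor germ-free mice carry, but that your treated mice may retain.

Pilot two weeks of vancomycin at 0.25 g/L in drinking water. Sequence to confirm that the candidates decline while other residents persist, and verify that triglyceride stays low through ten weeks of diet after withdrawal. If no antibiotic holds it down, use pools and leave-one-out mixtures in vendor mice.

Otherwise, stop treatment and gavage each group with one species for eight days before starting the diet. Daily, concentrate 10 mL of 48-hour anaerobic culture into 1 mL of saline and give 200 µL per mouse. Include saline-gavaged untreated and antibiotic-only mice from your colony, plus treated mice given all seven.

Score triglyceride as (isolate − antibiotic-only) / (untreated − antibiotic-only). This design has narrow support, so let the pooled group show whether restoration works for your trait. Later failure in vendor mice would not cancel a hit.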